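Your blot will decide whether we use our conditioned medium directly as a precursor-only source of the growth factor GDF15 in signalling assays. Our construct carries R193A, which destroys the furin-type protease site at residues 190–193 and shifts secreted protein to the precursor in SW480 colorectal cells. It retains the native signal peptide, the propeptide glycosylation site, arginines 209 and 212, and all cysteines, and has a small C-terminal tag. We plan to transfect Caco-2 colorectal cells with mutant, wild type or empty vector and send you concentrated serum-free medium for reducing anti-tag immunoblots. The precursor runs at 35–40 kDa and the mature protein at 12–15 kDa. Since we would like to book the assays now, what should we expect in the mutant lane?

The SW480 result shows that R193A blocks the main processing route in those cells, but cleavage depends on the host's proteases as well as the construct. Failed secretion seems unlikely to spoil your experiment, since the signal peptide, glycosylation site and cysteines are intact and the mutant already leaves another cell line. An unrelated band reacting with the tag antibody should also appear in the empty-vector lane, so that is covered.

Alternative cleavage is harder to dismiss. Arginines 209 and 212 have the spacing of a minimal furin-type site, although nearby disulfides may restrict access. Other arginines also remain around the mutated junction, and Caco-2 cells express trypsin-like surface proteases, including matriptase, that do not need a complete furin motif. Serum-free collection removes the protease inhibitors that serum would supply. A cut after residue 212 would shorten the mature chain by fewer than twenty residues, or about 2 kDa, and a cut nearer the junction would change it even less. Either product would keep your C-terminal tag and run in or near the mature position. Its size would not tell us whether it was active.

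A clean lane could also understate processing, because small proteins can pass through the blotting membrane and a short exposure can miss a minor band. The wild-type lane will show that we can detect mature protein, but not how little. That matters because, at 100 ng/mL total, just a few percent conversion could supply enough mature GDF15 to stimulate sensitive cells.

Expect a 35–40 kDa precursor band, enriched relative to wild type, with a real risk of a second band around 12–15 kDa. I think some cleavage is more likely than not, though I am unsure of its extent or site. Hold the booking until we have run your mutant medium beside a dilution series of wild-type medium, and treat it as a possible mixture until mature protein is shown to be below a level your assay would detect.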